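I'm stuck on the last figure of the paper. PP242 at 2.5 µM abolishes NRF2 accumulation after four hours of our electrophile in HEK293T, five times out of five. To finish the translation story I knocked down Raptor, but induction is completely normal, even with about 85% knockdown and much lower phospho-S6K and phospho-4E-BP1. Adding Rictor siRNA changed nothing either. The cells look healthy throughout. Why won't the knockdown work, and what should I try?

Your knockdown is working, and my best bet is that PP242 is acting off-target. NRF2's short half-life doesn't mean its induction needs mTORC1, and in HEK293T, PP242 can block accumulation that Torin 1, rapamycin and starvation leave intact. At 2.5 µM it also inhibits PKC and JAK family members, though the relevant target is unknown. Evidence is limited and mixed, so check this with your electrophile. The alternative is that residual mTORC1 supports enough translation over days of depletion, whereas PP242 shuts it down acutely. Five repeats can't distinguish these, and the Rictor result makes mTORC2 less likely.

I'd set the siRNA aside and run one experiment, with and without electrophile:

- Compare vehicle and PP242 with the chemically distinct inhibitors Torin 1 at 250 nM and AZD8055 at 500 nM, added 30 to 60 minutes beforehand. Skip INK128, which is a close relative of PP242.
- Titrate PP242 from 0.1 to 2.5 µM to see whether NRF2 loss tracks 4E-BP1 dephosphorylation, and compare drugs at matched suppression.
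- Blot NRF2, phospho-S6K, phospho-4E-BP1 Thr37/46 and total 4E-BP1, with your knockdown lysates on the same gel.
- Give parallel wells a ten-minute puromycin pulse to measure global translation, with cycloheximide as a control.

If only PP242 blocks NRF2 despite equal 4E-BP1 dephosphorylation, report a probable off-target effect and drop the mTOR claim. In that case, blot phospho-eIF2α and check the puromycin signal for another route to translational arrest.

If all three inhibitors block NRF2, mTOR involvement is plausible. The better genetic test is then to remove 4E-BP1 and 4E-BP2 and look for rescue under inhibitor, or to induce a nonphosphorylatable 4E-BP1 and see whether it mimics the drug. Before claiming translation, check that NRF2 mRNA is unchanged and that the inhibitor slows NRF2 accumulation in MG132, which argues against faster degradation. Calling the effect selective for NRF2 would need polysome profiling or metabolic labelling against control genes.

Either way, report the Raptor result, because it limits what the paper can claim.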